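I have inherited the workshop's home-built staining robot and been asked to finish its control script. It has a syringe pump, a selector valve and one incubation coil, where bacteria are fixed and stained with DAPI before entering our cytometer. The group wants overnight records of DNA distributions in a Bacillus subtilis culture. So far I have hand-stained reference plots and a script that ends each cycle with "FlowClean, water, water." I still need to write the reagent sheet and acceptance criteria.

The coil is what catches my attention. Cells will sit where protease and detergent have just been, with only two rinses in between, just as in a commercial stainer. Neat or 10% FlowClean can deform DAPI patterns in that arrangement, probably through lingering droplets, and I might read that as a change in growth. Neat cleaner would barely beat water for cell removal anyway.

My sheet will therefore specify 1%: 2 mL FlowClean plus 198 mL ultrapure water. Every cycle, it goes through the valve, syringe, coil and transfer line, followed by ultrapure water twice.

I won't promise 0.1% carryover, because something like 1–4% is more plausible. That expectation rests on little evidence and on different plumbing, so I need my own figure. I'll script about ten fully stained culture and blank pairs and compute 100 × blank concentration / preceding culture concentration.

Clean blanks alone won't earn a pass. I'll accept the weakest wash that gets carryover near its minimum while DAPI and scatter patterns agree, within replicate variation, with manual staining and water-only cycles.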